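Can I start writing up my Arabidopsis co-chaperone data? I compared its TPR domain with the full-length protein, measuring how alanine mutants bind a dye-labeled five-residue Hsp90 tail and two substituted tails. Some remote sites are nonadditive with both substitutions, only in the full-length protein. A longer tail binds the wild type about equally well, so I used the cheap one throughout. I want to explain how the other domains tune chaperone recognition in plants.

**Best answer:** You could end up crediting the other domains with couplings that occur only with your labeled pentapeptide. Extension can erase such couplings without changing affinity, even when two substitutions agree. Get that longer native tail with a matching substitution, and redo the complete mutant cycles in both constructs for your remote sites and a few additive ones. Calculate full-length minus isolated coupling for each tail, with propagated errors. Build your explanation on differences that persist. Describe any that disappear as ligand-specific, without calling them artifacts, since neither tail is automatically the right one.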